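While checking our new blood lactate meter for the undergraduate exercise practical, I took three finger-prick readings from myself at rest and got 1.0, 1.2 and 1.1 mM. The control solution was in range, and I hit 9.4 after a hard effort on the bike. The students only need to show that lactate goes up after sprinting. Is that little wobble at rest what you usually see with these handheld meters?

Yes, that is normal. Handheld meters commonly vary by 0.1 to 0.2 mM between resting finger pricks, and 1.1 mM is a typical resting value. With the control in range and a clear rise to 9.4, yours is ready for the practical.

On the day, have students wash and dry their hands and wipe away the first drop, because sweat contains enough lactate to inflate a reading. One sample at rest and another about three to five minutes after a 30-second sprint, when blood lactate is near its peak, will show the rise clearly.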